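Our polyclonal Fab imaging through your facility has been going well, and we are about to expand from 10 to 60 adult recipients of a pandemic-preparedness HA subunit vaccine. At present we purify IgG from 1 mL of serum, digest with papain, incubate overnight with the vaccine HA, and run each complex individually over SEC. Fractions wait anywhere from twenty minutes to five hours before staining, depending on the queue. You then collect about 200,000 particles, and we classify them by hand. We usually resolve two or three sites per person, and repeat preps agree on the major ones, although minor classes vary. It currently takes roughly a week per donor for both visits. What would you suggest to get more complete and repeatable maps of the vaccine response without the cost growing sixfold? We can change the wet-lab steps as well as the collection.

I'd fix the wait between SEC and staining first. Once free Fab is removed, complexes start dissociating, so a five-hour sample can lose sites that a twenty-minute sample keeps. That is the likeliest reason your minor classes vary, and more particles won't recover them. Stain within ten minutes of elution and let the dried grids queue instead. A small analytical column, such as a Superdex 200 Increase 5/150, cuts the run to about ten to fifteen minutes.

Before scaling, take three existing donors and stain one prep immediately, at one hour and at five hours. In parallel, crosslink some of the mixture before SEC, starting around 0.05 to 0.1% glutaraldehyde for five to ten minutes in amine-free buffer and quenching with Tris. Include nonimmune Fab as a control. Adopt fixation if it reproducibly adds sites. This matters because new head responses to an unfamiliar HA are often weaker than recalled stem responses, so even prompt grids may favor the stem. Check for HA monomers too, since some antibodies break trimers apart, and use a stabilized trimer if they appear.

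In that pilot, also map both visits separately on a seasonal HA your donors probably encountered, such as H1 for an H5 vaccine or H3 for H7. The vaccine can recall antibodies whose Fabs bind it too weakly to survive SEC but stay on the older HA. How often this hides a site is uncertain, so keep the extra HA only if it adds sites that rise after vaccination, and confirm those by competition on paired sera.

For throughput, purify and digest IgG in plates, use one lot of each HA and a fixed ratio, such as 0.5 mg Fab to 15 µg HA, and process each donor's visits together. Replace hand sorting with a scripted 2D and 3D workflow, using fixed particle numbers and the same criteria for calling a site. Subsample your existing datasets to see whether 50,000 or 100,000 particles retain the minor classes, and collect more only for ambiguous samples. Repeat about one prep in ten.

The largest saving is imaging fewer samples. Run ELISA and competition against head and stem monoclonals on all 60, then image perhaps 20 donors spanning the response patterns, plus any the competition panel cannot explain. If everyone needs a map, image all post-vaccination samples and only the baselines with measurable binding, but always both visits on a seasonal HA. Report missing sites as undetected rather than absent.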